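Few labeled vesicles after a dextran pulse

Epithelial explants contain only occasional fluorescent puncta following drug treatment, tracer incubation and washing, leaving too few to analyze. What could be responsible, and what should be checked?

Start with vehicle-treated explants processed alongside. If they label well, the drug may really be suppressing uptake, so check viability and a dose series. If they are also sparse, consider these causes in order.

1. The tracer may be lost during processing. Ordinary dextran is poorly retained by fixation, and detergent makes this worse. Use lysine-fixable dextran and 4% formaldehyde, avoid methanol, and keep washes cold and brief.
2. Basal uptake may be low, or the pulse too weak. Try 70 kDa dextran at 1 mg/mL for 15, 30 and 60 minutes at the tissue's normal temperature, with a stimulated control such as EGF at 50 to 100 ng/mL for mammalian tissue.
3. The tracer may not reach the active surface. Remove mucus or matrix gently and expose the relevant side. Labeling only at cut edges suggests poor access or damage.
4. The vesicles may be hard to detect. FITC dims in acidic compartments, so use a pH-insensitive dye and collect z-stacks.

The quickest check is to image one vehicle explant live just after washing, then again after fixation. Puncta that vanish indicate processing loss, whereas few at either stage point to uptake, access or detection. A chilled control identifies surface binding.

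If counts remain low, measure total intracellular fluorescence per tissue volume, keeping empty fields and treating each explant as one replicate. Plan explant numbers from the vehicle's vesicle yield even if the drug increases actin cups, since extra cups need not close into vesicles.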